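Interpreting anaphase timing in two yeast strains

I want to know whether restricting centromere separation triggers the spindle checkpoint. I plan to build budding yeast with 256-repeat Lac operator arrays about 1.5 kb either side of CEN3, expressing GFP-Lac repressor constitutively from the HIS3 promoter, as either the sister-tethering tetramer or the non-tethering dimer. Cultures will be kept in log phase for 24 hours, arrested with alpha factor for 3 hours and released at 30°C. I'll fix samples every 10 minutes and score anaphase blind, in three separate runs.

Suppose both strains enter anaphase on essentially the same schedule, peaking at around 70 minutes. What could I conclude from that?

Matching schedules are informative if the cells could have delayed, so I first wondered whether constitutive tethering might select checkpoint-defective cells. As a rough estimate, a 15-minute delay in a 90-minute cycle gives about 14 doublings in 24 hours, against 16 for an escaper. That is only about fivefold enrichment. Even adding 50 generations for construction gives a few thousandfold, taking mutants from roughly one in a million to under 1%. They would need to be most of the culture to hide the delay. A severe arrest could select them faster, but you would expect scarce or slow-growing transformants. Selection is therefore an unlikely explanation.

Next, does the tether hold? Individual repressor contacts turn over, and the spindle pulls for tens of minutes, but 256 repeats on each side allow many simultaneous bridges and rapid rebinding. I would expect separation to be reduced, though not abolished. You can verify that by comparing one-dot and two-dot preanaphase cells in your samples. Restraining only one of sixteen chromosomes is reasonable, since a single improperly attached chromosome can delay anaphase.

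Finally, sampling every 10 minutes could miss a shift of roughly 5 minutes. A substantial checkpoint response should last tens of minutes, moving the peak by several samples. Even if only half the cells responded, you should see a lower peak and a late shoulder, so compare the whole curves.

Provided the tetramer does reduce separation, you can conclude that restricting sister separation at CEN3 does not trigger the checkpoint enough to delay anaphase detectably. That argues against the checkpoint monitoring the distance between sister centromeres. It does not show that tension is irrelevant, because tethered kinetochores can still bear force and stretch internally.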